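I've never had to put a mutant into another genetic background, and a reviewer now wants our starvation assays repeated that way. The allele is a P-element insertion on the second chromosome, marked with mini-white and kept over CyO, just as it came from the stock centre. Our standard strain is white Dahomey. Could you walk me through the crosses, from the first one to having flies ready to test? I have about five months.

Backcross for six generations, passing the insertion through females because males don't recombine. At 25°C, allowing two weeks per generation, that takes about three months.

- First, cross mutant males to white Dahomey (wDah) virgins. This brings in the wDah cytoplasm, including any Wolbachia.
- Collect 15 to 20 straight-winged virgin daughters with coloured eyes and cross them to wDah males. CyO is now gone.
- Repeat with coloured virgins until you have completed six crosses. If shades differ at the same age and sex, a second insertion may be separating out, and yours could be the paler. Start a line from each shade, test the mothers by junction PCR after they have laid, and continue from positives until they give only one coloured shade.
- If you test heterozygotes, cross carriers to wDah once more and use white-eyed siblings as controls.
- If you need homozygotes, intercross carriers, set up single pairs of the darker offspring, confirm the parents by PCR and expand. Allow six more weeks, with wDah reared alongside as the control.

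Confirm the insertion by junction PCR (one primer in the element, one in the flanking DNA) before starting and after backcrossing. Lethality alone won't identify it, as a second insertion can be lethal too. If it's homozygous lethal, maintain it by selecting coloured flies each generation, because an ordinary CyO stock would reintroduce foreign background.

Rear test flies at equal density, mate them for two days and assay at about a week old. Use around 100 per sex and genotype on 1% agar, scoring two or three times daily.

Five months is tight for homozygotes, so start now and keep each previous generation at 18°C as insurance.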